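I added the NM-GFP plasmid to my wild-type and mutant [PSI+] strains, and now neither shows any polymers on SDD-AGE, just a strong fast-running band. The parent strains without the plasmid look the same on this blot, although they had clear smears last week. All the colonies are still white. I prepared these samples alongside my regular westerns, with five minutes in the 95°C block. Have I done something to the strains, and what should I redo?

Your strains are almost certainly fine. Heating to 95°C in SDS dissolves Sup35 polymers into that fast-running monomer band, which explains why the parents changed too. The white colonies also suggest [PSI+] is still there.

1. Make fresh lysates, or use leftovers that were never heated, from the parents and transformants.
2. Incubate in sample buffer with 2% SDS for ten minutes at room temperature, then load.
3. Include one deliberately boiled parent aliquot as a monomer marker, plus a [psi-] control if you have one.

Smears should return in the unheated [PSI+] lanes. If they don't, remake the buffers with fresh protease inhibitors and clear lysates gently, at about 500 g for two minutes, since hard spins pellet polymers. Keep these tubes in a separate rack from your western samples.

Once the smears are back, judge the mutation's effect on size from the parent lanes, since NM-GFP joins the polymers and can sometimes hide a difference.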